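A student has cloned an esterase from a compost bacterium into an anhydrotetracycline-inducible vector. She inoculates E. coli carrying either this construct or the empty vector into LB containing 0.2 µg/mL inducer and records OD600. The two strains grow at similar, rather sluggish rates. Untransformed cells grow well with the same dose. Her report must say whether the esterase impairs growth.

**1. The usual comparison with empty vector suggests a harmless enzyme. Why is that unreliable here?**

The control may itself be inhibited. Anhydrotetracycline supplied at inoculation can slow vector-bearing cells without any insert, masking the enzyme's contribution. Untransformed cells escape this effect, so their health settles nothing.

**2. How should she repeat the experiment?**

Above all, she should delay induction. She grows at least three independent cultures per strain from OD600 0.05 to 0.5, then treats half of each with 0.2 µg/mL inducer and half with solvent. She measures every half hour for four hours, diluting dense samples. For each half, D = log2(OD after two hours / OD at treatment). The esterase is inhibitory if D(induced) − D(uninduced) is more negative for the construct than for empty vector.

**3. What limits her conclusion?**

Evidence for this timing is thin, so she must confirm that inducer now leaves empty-vector growth unchanged. If it doesn't, she should dose lower or later and verify expression. Filaments can distort the readings, and the few remaining doublings may not reveal mild inhibition.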